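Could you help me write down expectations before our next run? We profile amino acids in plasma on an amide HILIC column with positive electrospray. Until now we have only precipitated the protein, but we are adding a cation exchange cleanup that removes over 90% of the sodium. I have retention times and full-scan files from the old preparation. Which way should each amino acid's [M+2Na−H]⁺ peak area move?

Sodium does two things in these runs: it forms adducts, and it suppresses ionization across a broad band. Roughly, adduct area ∝ recovery × ionization efficiency × adduct fraction. Predicting that every adduct will shrink considers only the last term. After cleanup, efficiency can recover while enough sodium remains to form adducts, so the area can grow.

Extract the sodium formate cluster at m/z 226.95 from your old files and place each amino acid relative to it. Predict larger [M+2Na−H]⁺ areas for the polar ones eluting after the sodium peak. Predict smaller areas only for the earliest, least polar ones, such as phenylalanine, leucine and tryptophan. Intermediate compounds such as valine may not change.

The evidence is limited and the explanation unproven, so measure the changes yourself. Prepare one pool both ways and compare absolute areas, keeping adducts and protonated ions separate. Then infuse labelled amino acids after the column while injecting each extract and a solvent blank. Plot 100 × (extract signal / blank signal) − 100 against time. Less negative values after cleanup indicate relief of suppression.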